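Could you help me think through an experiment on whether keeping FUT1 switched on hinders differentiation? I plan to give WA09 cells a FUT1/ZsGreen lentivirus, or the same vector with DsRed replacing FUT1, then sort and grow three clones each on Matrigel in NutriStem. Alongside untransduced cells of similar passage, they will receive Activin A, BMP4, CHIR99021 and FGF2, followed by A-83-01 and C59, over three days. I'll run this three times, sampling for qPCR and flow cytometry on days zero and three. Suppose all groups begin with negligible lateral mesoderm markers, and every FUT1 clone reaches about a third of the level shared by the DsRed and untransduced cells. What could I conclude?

This style of differentiation was developed on primed human pluripotent cells grown as feeder-free monolayers. It relies on cells starting undifferentiated and responding promptly to Activin, BMP, WNT and FGF signals. WA09 on Matrigel is that kind of material, so the question is whether engineered clones retain those properties.

Transduction, sorting and clonal expansion could erode pluripotency or select poorly differentiating variants, and negligible lateral mesoderm markers on day zero would not alone exclude that. To explain the result, however, the damage would have to cut the response by two thirds in all three FUT1 clones while sparing all three DsRed clones. Those controls underwent the same handling and match untransduced cells, so the procedure evidently leaves competence intact. Insertion effects are similarly unlikely to recur across independent clones. If FUT1 itself alters the starting state, that is part of its effect.

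The protocol also assumes that cells move on a common schedule. A modest delay during a steep rise in expression could produce a threefold gap on day three. That is plausible, but it would still be hindrance, and only limits claims of a permanent block.

The supported conclusion is that constitutive FUT1 expression impairs lateral mesoderm differentiation of WA09 cells by day three under these conditions, assuming the samples confirm that FUT1 stays elevated. Flow cytometry will show whether fewer cells convert or each expresses less marker. The result would not establish the glycan mechanism or an effect on other lineages, and a later sample would distinguish delay from lasting failure.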